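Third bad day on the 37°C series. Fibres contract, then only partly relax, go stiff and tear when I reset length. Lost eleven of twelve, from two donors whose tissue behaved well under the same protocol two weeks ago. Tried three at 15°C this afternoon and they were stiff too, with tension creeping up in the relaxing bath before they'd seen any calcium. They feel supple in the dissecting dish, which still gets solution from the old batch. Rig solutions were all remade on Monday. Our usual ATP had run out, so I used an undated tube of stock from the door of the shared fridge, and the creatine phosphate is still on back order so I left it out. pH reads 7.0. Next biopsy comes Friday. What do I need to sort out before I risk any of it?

Your fibres are almost certainly in rigor. The undated ATP has probably hydrolysed, and without creatine phosphate nothing regenerates it.

1. Discard Monday's solutions. Remake them with fresh ATP to give about 5 mM MgATP, checking magnesium, EGTA and pH at working temperature. Freeze neutralised ATP in aliquots.
2. Borrow creatine phosphate and restore your usual amount, typically 15 to 20 mM, plus creatine kinase.
3. Move a stiff fibre into the old dissecting solution. Softening implicates the new batch. If fresh ATP doesn't rescue Monday's relaxing solution, suspect calcium contamination or missing EGTA.
4. Before Friday, confirm full relaxation in spare fibres at 15°C, then 37°C.

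If that fails or you can't get creatine phosphate, bank the biopsy at -20°C in glycerol storage solution made with good ATP.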